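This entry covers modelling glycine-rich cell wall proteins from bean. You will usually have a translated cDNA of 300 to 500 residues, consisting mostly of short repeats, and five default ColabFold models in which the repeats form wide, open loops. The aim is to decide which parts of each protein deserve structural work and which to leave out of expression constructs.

1. Count the non-gap sequences at each alignment position before excluding anything. ColabFold's MMseqs2 search can leave repeats almost unaligned, and AlphaFold2 then tends to draw coil. Five models sharing that alignment share its weakness.
2. Where depth is low, search the unmasked protein with Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits. This step matters most, because it can recover hundreds of times more sequences. It will not help every protein, especially one already deeply covered.
3. Filter initially at 50% query coverage and 20% identity, then recount. The added sequences must cover the repeats themselves.
4. Predict five models with eight ensemble passes, relax them with Amber, and repeat independently to see whether one topology recurs.
5. Keep a recurring fold as a candidate even at a pLDDT near 50. Test it by diffraction or NMR, because the hits may share only composition and AlphaFold2 can invent solenoids.
6. Record depth and pLDDT by domain for both searches, so readers can see whether the fold depends on the alignment.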